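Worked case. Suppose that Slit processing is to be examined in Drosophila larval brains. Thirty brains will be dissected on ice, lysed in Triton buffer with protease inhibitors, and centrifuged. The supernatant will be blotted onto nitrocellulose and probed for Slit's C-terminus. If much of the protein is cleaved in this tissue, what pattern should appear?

Breakdown during handling comes to mind first, but cold and inhibitors limit it. Notice instead that only one fraction of the tissue reaches the gel. A cleavage product need not partition with its parent, so that fraction may misrepresent the whole. If the brain's C-terminal fragment sediments, extensive processing could yield just a full-length band.

The pattern therefore cannot be promised, and a missing fragment would not measure cleavage. In embryos, laboratories obtain different results for reasons still unknown: a clear band near 80 kDa without collagenase, or little until collagenase reveals one near 40 kDa. Whether brains do either needs testing.

Search both regions, and probe a second blot for the N-terminal fragment near 150 kDa, which indicates cleavage by itself. If the C-terminal piece is absent, blot a hot SDS extract of the pellet and the medium from gently dissociated brains. Then look for matrix retention by incubating washed cells with and without collagenase, blotting both supernatant and pellet from each.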